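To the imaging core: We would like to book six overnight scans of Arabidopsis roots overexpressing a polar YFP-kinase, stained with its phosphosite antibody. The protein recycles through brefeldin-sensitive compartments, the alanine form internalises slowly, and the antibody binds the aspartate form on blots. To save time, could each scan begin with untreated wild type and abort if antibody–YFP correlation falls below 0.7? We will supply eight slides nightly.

We can automate a stop, but this one assumes that two labels report the same molecules. When one counts everything and the other counts a temporary state reached on leaving a compartment, they can disagree in a flawless preparation.

Your YFP will be dominated by the plasma membrane, while the slow alanine form suggests that the antibody's target lies inside. Correlation could be modest every night, and the rule would cancel six usable scans.

The brightest wild-type pool can be unstained, probably because phosphorylated protein is only briefly present in the interior, where trapping can reveal it. A recognised aspartate mimic behaves differently, since its epitope cannot be dephosphorylated, and it can stain the membrane itself. This pattern is known from just one antibody, so we should validate yours before booking.

Please bring the mimic, wild type with and without 10 µM brefeldin A for 30 minutes, and equally treated alanine and knockout roots. The knockout should also lack relatives sharing the epitope. We will measure membrane and interior separately and derive cutoffs from independent preparations.

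If those controls behave, scans will continue when the mimic follows YFP, treated wild type gains YFP-associated internal signal, and the negatives show no comparable gain. They will stop only when an established positive fails or a negative reproduces the positive pattern.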